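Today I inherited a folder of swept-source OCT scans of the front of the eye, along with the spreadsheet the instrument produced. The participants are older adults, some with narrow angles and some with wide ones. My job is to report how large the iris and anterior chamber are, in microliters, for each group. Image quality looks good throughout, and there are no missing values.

I could just average the columns, but each number is only as good as its outline. Light fades in pigmented tissue, and the pupil edge is hard to tell from the lens, so the program has probably left iris out. I should expect a shortfall of around 3 µL, approaching a tenth, with the chamber only about 1% too large.

Where should my time go? Volume is approximately π/N times the sum, over both halves of N radial slices, of area multiplied by centroid distance from the axis. Distant tissue counts most, so I will first pull the root out to the ciliary body junction on every slice. Then come the pupil edge, the back of the pigment epithelium, the angle apex and the lens surface. Both groups need this, because wide angles lose iris too. Someone else should check my lines before I recalculate.

If I cannot edit everything, I will edit a subset and apply its mean corrected-minus-automatic difference as an estimate, since I don't know how this software version behaves.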